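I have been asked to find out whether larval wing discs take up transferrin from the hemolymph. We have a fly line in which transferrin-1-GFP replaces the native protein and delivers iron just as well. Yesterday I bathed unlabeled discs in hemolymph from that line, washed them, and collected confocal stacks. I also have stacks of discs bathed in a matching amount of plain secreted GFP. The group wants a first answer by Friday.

Can I trust green signal here? I would hesitate with ferritin, where a few tags accompany thousands of iron atoms and might also hinder receptor binding. A dark tissue could then still be receiving iron, and I would have to test for rescue of iron-starved tissue. But fly transferrin carries about one tag per iron atom, and this fusion works like the native protein, so neither worry applies. I will score the stacks as usual, counting puncta inside cells and comparing them with the plain GFP discs at identical settings.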